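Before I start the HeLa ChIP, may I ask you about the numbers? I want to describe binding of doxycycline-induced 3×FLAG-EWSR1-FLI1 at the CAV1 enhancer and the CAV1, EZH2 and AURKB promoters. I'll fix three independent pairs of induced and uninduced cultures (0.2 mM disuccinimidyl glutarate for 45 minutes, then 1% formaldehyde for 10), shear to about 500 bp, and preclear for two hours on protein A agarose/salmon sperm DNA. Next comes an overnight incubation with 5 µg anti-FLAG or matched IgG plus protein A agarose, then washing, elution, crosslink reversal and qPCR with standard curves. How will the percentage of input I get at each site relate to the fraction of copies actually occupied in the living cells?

The first thing I notice is the double fixation. Disuccinimidyl glutarate links proteins to each other, so you'll capture fusion tethered through partners as well as fusion directly on DNA. Could it also bring down enough stray chromatin to make every promoter look bound? There will be background, but your uninduced cultures get the same fixation, antibody and beads, and IgG reports general stickiness in the induced chromatin. A signal clearly above both in all three pairs is good evidence of fusion association, so that doesn't worry me.

Now, what sets the size of that signal? An occupied copy has to be crosslinked, survive shearing with its amplicon intact, expose its tag, stay on the beads and be recovered. Every step loses material. Capture depends on your antibody too: if it is M2, a mouse IgG1, protein G will hold it better than protein A.

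So percentage of input is roughly occupancy multiplied by an unknown recovery efficiency, plus background. For illustration, 1% of input above background could mean 50% occupancy recovered at 2%, or 10% occupancy recovered at 10%. Your standard curves quantify the recovered DNA but can't distinguish those cases.

I'd expect your percentages at bound sites to be well below the true occupied fraction, with no fixed conversion. Report them beside both controls as relative enrichment at each site, treating rankings between sites as approximate because recovery can differ.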